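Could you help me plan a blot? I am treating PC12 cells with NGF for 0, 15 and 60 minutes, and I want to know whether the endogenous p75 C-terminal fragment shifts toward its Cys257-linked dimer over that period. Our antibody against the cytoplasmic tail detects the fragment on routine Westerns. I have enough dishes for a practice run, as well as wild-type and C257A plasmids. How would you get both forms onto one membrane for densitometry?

The bands you will measure come from whatever fragment dissolves in sample buffer and migrates at its proper size. With no reductant, much of the p75-CTF can end up in a smear instead, probably as aggregates, leaving very little monomer. So the natural choice for protecting a disulfide could exaggerate your dimer-to-monomer ratio.

My main advice is to put 1% β-mercaptoethanol, roughly 140 mM, in the SDS sample buffer for every time point. That is a fifth of the usual amount. It should clear the smear, and the transmembrane link tolerates it. Don't swap in equimolar DTT, which can split purified dimers at just 20 mM.

Harvest on ice with protease inhibitors and 10 mM iodoacetamide. Blocking thiols limits new disulfides, but don't count on it to stop the smear.

Spend your practice lysate on 0%, 1% and 5% lanes, with gaps between them to allow for diffusion. This matters because 1% is one lab's working value, with no reported titration or proven mechanism. Your tail antibody should show a cleaner lane at 1%, with monomer around 25–30 kDa and dimer around 50 kDa. Go lower if the dimer vanishes and a little higher if it still smears. Check that full reduction removes the upper band, and that C257A fails to form it in cells lacking endogenous p75.

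Your fragment may be scarce, so give a spare dish 10 µM compound E for 16 hours to build up dimer. Keep that as a positive control only, since blocking γ-secretase changes the biology.

For the real time course, add sample buffer to all lysates together, heat them together and load after the same delay. Compare dimer divided by monomer across times, without reading it as the true proportion in cells, and state the reductant percentage. If you also want noncovalent oligomers, cross-link separate dishes of intact cells with BS3.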